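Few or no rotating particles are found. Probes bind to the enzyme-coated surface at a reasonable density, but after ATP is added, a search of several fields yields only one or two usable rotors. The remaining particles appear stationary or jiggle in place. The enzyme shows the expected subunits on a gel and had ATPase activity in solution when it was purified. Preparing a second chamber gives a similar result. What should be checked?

Check first whether the enzyme is still active in today's rotation buffer. Only a minority of particles trace clear circles even in good assays, often a few percent, but storage damage and MgADP inhibition reduce that further. Assay a current aliquot with fresh 2 mM ATP, about 4 mM magnesium chloride and a regenerating system of pyruvate kinase and phosphoenolpyruvate. If fresh reagents restore activity, replace the old ones. For bacterial F1, strong stimulation by about 0.1% LDAO suggests inhibition, so strip bound nucleotide before use. If activity stays low, thaw another aliquot.

Record the jigglers at a high frame rate before dismissing them, because many real rotors look like jitter. Track every particle and compute the two-sided power spectrum of x + iy. Rotation gives excess power in the motor's direction, whereas noise contributes equally to both. Set a threshold that almost no particles pass without ATP. Those that pass with ATP give usable speeds from their spectral peaks, although step analysis still needs clean circles.

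Next, make a chamber without enzyme. Similar probe density means that most probes are stuck to glass, so block with 5 to 10 mg/mL BSA, include it with the probes, and confirm rotor biotinylation by streptavidin blot.

If the enzyme is active and binding is specific, suspect attachment. Motionless probes may bridge several motors or touch the surface, so dilute the enzyme tenfold and try smaller probes. Jiggling ones with no preferred direction may sit on paused or loosely anchored motors, and fresh Ni-NTA glass helps with the latter.

If nothing helps, run a known good enzyme alongside to decide whether to repurify or remake the surfaces.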